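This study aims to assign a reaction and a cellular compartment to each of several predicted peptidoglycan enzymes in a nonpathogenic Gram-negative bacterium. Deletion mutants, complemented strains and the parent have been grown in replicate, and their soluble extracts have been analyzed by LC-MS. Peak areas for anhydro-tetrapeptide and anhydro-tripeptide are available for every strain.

Because turnover fragments inherit the wall's composition, a shift toward tetrapeptide will not determine any assignment by itself. We will also measure UDP-MurNAc-tetrapeptide, profile digested sacculi, and repeat each comparison with import blocked by ampG deletion. Precursor accumulation, retained 3-3 cross-links and a shift that requires AmpG will support a cytoplasmic L,D-carboxypeptidase. Undetectable precursor, loss of wall tripeptides and 3-3 links, and a shift that persists without AmpG will support a periplasmic L,D-transpeptidase. These criteria have had little testing across species, so conflicting results will be reported as unresolved.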